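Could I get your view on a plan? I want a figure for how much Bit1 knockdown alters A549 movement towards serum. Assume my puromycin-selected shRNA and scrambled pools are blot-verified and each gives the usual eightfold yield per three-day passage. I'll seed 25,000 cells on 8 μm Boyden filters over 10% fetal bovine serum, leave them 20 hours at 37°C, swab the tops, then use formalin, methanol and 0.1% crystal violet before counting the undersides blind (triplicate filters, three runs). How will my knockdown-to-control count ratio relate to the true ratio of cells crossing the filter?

If I follow a cell through this, it is first trypsinised and held in suspension. Bit1 promotes death after detachment, so I wonder whether knockdown cells gain a survival advantage. But that takes many hours to develop, A549 cells are fairly resistant to it, and these will attach within roughly an hour or two. With prompt seeding, I expect little difference.

The cell then spreads, senses serum, squeezes through a pore and perhaps divides. Eightfold growth in three days means a 24-hour doubling time, so 20 hours allows at most about a 1.8-fold increase. That inflates the counts, but both pools grow equally, so it cancels in the ratio. Even an unnoticed 20% difference in passage yield would amount to only about 5% over the assay. Once underneath, the cell stays attached in serum until fixation, so I see little opportunity for selective loss.

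I therefore expect your count ratio to track the true crossing ratio closely, with any growth bias limited to roughly a few percent. A twofold count means about twice as many cells crossed. I would run it as planned and report it as relative migration towards serum over 20 hours.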